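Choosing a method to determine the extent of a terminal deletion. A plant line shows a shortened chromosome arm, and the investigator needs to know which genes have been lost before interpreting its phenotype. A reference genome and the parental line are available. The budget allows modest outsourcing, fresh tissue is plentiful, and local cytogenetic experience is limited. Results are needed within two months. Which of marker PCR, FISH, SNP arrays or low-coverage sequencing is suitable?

Low-coverage sequencing is the best choice. Send DNA from the line and its parent for paired-end sequencing at about 1 to 2× each, or 5× if the deletion may be heterozygous. Turnaround is usually three to five weeks.

Compare normalised depth of uniquely mapped reads in windows of about 100 kb. The ratio falls to near zero for a homozygous deletion and to half for a heterozygous one. List the missing genes from the annotation, and check for losses elsewhere that could explain the phenotype. Confirm a homozygous boundary by PCR on either side, with an internal control.

Marker PCR alone is a cheap fallback for homozygous material but takes several rounds. An array is reasonable if a dense one already exists, while FISH is worth outsourcing only if a translocation is suspected.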